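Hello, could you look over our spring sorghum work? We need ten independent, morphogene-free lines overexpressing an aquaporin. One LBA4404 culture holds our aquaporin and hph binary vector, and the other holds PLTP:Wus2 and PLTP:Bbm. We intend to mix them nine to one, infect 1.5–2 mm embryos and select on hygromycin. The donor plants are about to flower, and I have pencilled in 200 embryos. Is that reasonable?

Yes, your plan can go ahead as written. Mixed infections can fail when Wus2 has a weak promoter such as Axig1, because too little WUS reaches the neighbouring cells that took up only the trait. Your vector already drives Wus2 from the strong PLTP promoter, so there is nothing to rebuild.

1. Keep the 200 embryos. At roughly one usable event per ten embryos, ten lines require 100, leaving you a twofold margin.
2. Infect for five minutes with your mixture, and set up controls with each culture alone.
3. Allow seven days of dark co-cultivation at 24°C and seven days of rest.
4. Raise shoots on 20 mg/L hygromycin, then root them without it.
5. Retain plants that test positive by PCR for the aquaporin transgene and hph, and negative for the introduced morphogenes.
6. Compare T-DNA junctions by adaptor-ligation PCR, alongside wild type, so that clones from one embryo count once.

That starting rate rests on limited reporter work, so recalculate it once your first batch has been genotyped.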